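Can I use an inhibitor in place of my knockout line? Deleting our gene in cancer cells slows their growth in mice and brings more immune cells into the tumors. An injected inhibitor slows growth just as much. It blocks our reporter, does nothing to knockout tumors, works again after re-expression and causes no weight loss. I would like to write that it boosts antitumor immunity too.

Best answer: None of those controls tests immunity. An injected drug also reaches leukocytes, so it can slow growth while lowering infiltration. Acriflavine can roughly halve tumor leukocytes and work without T and B cells, whereas deleting its target, Ago2, raises infiltration and needs those cells.

Compare drug with vehicle, and knockout with wild type, in normal and Rag2-deficient mice. Count CD45+ cells per milligram around treatment day five. Claim equivalence only if both dependence on lymphocytes and direction of infiltration agree. Findings differ between labs, so check your own model.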